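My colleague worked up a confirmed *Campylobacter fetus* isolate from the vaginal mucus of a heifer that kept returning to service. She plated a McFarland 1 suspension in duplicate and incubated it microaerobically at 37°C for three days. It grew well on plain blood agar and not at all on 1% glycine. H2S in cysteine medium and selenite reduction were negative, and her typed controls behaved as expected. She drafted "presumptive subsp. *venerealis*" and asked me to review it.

Her reading is right, and I would sign it.

The standard glycine plate misleads when an isolate grows on it. Some *venerealis* strains, particularly biovar intermedius, withstand as much as 1.1%, so colonies at 1% cannot establish subsp. *fetus*. That call would take several concentrations and clear growth beyond 1.1%.

This heifer's isolate was already inhibited at 1%, so stronger plates would have nothing to add. Good growth on plain agar shows that the inoculum was alive and the atmosphere suitable, and the controls give no reason to doubt the medium. The two negative biochemical reactions also fit classical *venerealis*, since both intermedius and *fetus* would be expected to produce H2S and reduce selenite.

She should issue the report today as "presumptive *C. fetus* subsp. *venerealis*, classical phenotype," stating that 0 and 1% glycine were tested. As with any such finding, the isolate then goes to the reference laboratory for genetic confirmation, and she follows the local notification procedure for suspected bovine genital campylobacteriosis.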